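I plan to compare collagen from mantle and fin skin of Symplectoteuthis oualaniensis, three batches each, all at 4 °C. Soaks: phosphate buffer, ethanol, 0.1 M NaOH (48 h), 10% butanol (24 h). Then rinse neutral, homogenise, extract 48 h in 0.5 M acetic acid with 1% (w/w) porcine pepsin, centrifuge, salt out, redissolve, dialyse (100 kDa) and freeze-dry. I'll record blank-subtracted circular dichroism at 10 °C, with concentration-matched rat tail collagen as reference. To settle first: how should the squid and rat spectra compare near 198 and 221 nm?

If my blank and rat reference looked fine but the squid spectra misled me, I would look first at what only the squid experienced. Could 48 hours in alkali, followed by pepsin, have destroyed the helix? At 0.1 M and 4 °C, that is unlikely. Squid collagen melts at a lower temperature than rat collagen, but roughly in the twenties to low thirties Celsius, comfortably above both extraction and measurement. Any unfolded chains would mostly be digested and lost during salting out and dialysis, costing me yield while leaving the spectrum largely intact.

Could the concentration match be false? Residual water, salt or pigment would make a weighed squid sample contain less collagen than I thought. However, a 10% shortfall would shrink both bands by about 10% without changing their positions or ratio.

So I expect mantle and fin collagen to closely resemble rat tail collagen, with a strong negative band near 198 nm, a weak positive band near 221 nm and a crossover around 214 nm. The squid amplitudes may be somewhat smaller, but the positive band should be roughly a tenth the size of the negative one in all three, consistent with a preserved triple helix.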